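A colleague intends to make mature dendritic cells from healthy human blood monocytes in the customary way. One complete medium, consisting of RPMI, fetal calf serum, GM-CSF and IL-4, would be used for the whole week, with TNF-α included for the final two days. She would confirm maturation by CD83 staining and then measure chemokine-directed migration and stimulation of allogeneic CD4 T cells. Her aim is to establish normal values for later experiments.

Using one medium all week means that IL-4 is still there when TNF-α arrives, and IL-4 impairs this maturation. At 25 ng/mL it takes away half to two-thirds of surface CCR7, up to nearly half of specific migration to CCL19, and roughly a third of allogeneic CD4 T cell activation. Her normal values would all be too low. Her quality check could easily pass the cells anyway, since CD83 suffers much less than CCR7.

I recommend the following revision.

1. Keep GM-CSF and IL-4 for the five days of differentiation, and throughout for any control that is to remain immature.
2. Collect the cells destined for maturation, take off their old medium and wash them well with RPMI. As little as 1 ng/mL IL-4 depresses CCR7, so it is prudent to limit carryover.
3. Prepare a second medium from fresh RPMI, 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Put no IL-4 in it. This is the change that matters most. IL-13 is no alternative, as it suppresses CCR7 too.
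4. Culture the cells in this medium for 48 hours.
5. Stain for CCR7 together with CD83, so that a reassuring CD83 result cannot conceal a shortage of the homing receptor.
6. Allow five hours for migration through 8 µm pores toward CCL19 or CCL21 at 500–1000 ng/mL. Give every culture condition its own chemokine-free wells, and subtract their migration from that condition's result.
7. Set up the allogeneic T cell cultures from the same harvest, so that phenotype and function describe the same cells.

The revision costs a few spins and an extra bottle, and it yields two to three times the surface CCR7 of her original scheme. She should adopt the separate maturation medium before collecting any reference values.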